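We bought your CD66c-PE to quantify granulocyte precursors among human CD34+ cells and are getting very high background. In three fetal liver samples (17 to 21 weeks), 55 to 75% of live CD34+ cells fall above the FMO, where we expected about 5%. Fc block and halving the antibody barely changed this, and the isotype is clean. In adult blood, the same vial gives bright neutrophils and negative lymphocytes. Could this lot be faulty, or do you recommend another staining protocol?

The lot is probably fine. CD66c, like CD33, is broadly expressed on fetal liver CD34+ cells at this age, so a positive majority is plausible. Your blood control shows the expected specificity, while the isotype, Fc block and dilution results argue against ordinary background. The 5% expectation does not transfer from adult marrow to fetal liver, so keep your FMO threshold and do not count these cells as granulocyte precursors on CD66c alone.

The quickest check is to stain each donor with CD66c, CD34, CD38, CD45RA, CD90 and a viability dye, ideally alongside adult marrow. If CD38-low CD45RA− CD90+ singlets are also positive, the signal extends into the stem-enriched compartment, and changing the protocol will not make it granulocyte specific.

Two less likely causes are cross-reactivity with another CEACAM, which neutrophils would not reveal, and granulocyte material stuck to the cells. Similar staining with a second, CD66c-specific clone, or CEACAM6 qPCR on sorted positive and negative cells, would settle the first. For the second, look for accompanying CD66b and raised side scatter, then try DNase treatment, an EDTA wash and tighter singlet gating.

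For your measurement, I would gate CD34+ CD38+ CD45RA+ CD123-intermediate granulocyte/monocyte progenitors, excluding CD19+ and CD10+ cells and adding CD371 if possible. Colony assays on sorted fractions can confirm their potential. Meanwhile, keep CD66c and CD33 out of lineage and depletion cocktails, where they could remove most of your CD34+ cells, possibly including stem cells.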